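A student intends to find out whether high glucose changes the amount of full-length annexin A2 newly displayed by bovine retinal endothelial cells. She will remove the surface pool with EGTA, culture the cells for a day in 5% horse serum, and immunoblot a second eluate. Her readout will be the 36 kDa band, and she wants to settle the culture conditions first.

**Question 1. If a 33 kDa band appears and survives a plasmin inhibitor, can she rule out plasmin?**

No. Blocking one protease can leave a band in place when another makes a fragment of nearly the same size. This happens to annexin A2 on human HUV-EC-C cells grown with serum. One activity is blocked by chymostatin and dominates on unstripped cells, while the other responds to plasmin inhibitors and appears to be plasmin. During recovery from stripping, either treatment alone only weakens the band. Testing inhibitors singly can therefore leave the protein cut and a real contributor overlooked.

**Question 2. Which treatment should she consider, and how far can she trust it?**

The candidate is 30 µM chymostatin together with 0.66 µM α2-antiplasmin. Given to stripped HUV-EC-C cells for 24 hours in 2% serum, it keeps nearly all the surface protein at 36 kDa. It also increases release and one fragment near 33 kDa in the medium. She has different cells, a different serum and more of it, so the recipe is a starting point for her own comparison.

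**Question 3. What steps will settle her conditions?**

She can strip, and later elute, with 10 mM EGTA in Hank's solution lacking calcium and magnesium, for 20 minutes at 4°C. She should lyse the cells straight after elution and blot eluate beside lysate with a C-terminal antibody. A matching band establishes apparent size, although loss of a few N-terminal residues could pass unnoticed.

If there is a shorter band, she should culture stripped cells for 24 hours with no inhibitor, chymostatin, α2-antiplasmin, or both. She should blot eluate and medium from all four, examining position and sharpness as well as intensity, since a slight shift can reveal a different fragment. She should reject any treatment that leaves surface fragments or alters release enough to confuse the glucose comparison, and take the simplest one that passes.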